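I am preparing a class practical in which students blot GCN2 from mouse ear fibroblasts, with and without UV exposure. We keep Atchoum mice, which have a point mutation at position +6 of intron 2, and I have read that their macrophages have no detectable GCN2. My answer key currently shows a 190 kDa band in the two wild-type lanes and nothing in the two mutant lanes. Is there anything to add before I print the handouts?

The +6 position stands out, because it lies outside the two nearly invariant bases of the splice donor. Such a site may still be used, and your evidence for absence comes from a different cell type. Embryonic fibroblasts from Atchoum mice show GCN2 both untreated and after UV. Change the provisional key to show a band, perhaps reduced, in both mutant lanes.

Then rehearse the practical with ear fibroblasts from wild-type, Atchoum and validated GCN2 deletion mice. Keep one dish of each untreated and expose another to 50 mJ/cm² of UV. After 30 minutes, harvest straight into denaturing buffer and run the samples together. Probe for total GCN2, using a duplicate membrane for the phosphorylated form.

If only the deletion lacks the total band, your Atchoum cells retain GCN2, and the class needs the deletion as its negative control. If every genotype has it, suspect the antibody.

Avoid specifying a band intensity or calling the mutant normal. The amount and function of the remaining protein are unsettled, and mutant macrophages do have a phenotype.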